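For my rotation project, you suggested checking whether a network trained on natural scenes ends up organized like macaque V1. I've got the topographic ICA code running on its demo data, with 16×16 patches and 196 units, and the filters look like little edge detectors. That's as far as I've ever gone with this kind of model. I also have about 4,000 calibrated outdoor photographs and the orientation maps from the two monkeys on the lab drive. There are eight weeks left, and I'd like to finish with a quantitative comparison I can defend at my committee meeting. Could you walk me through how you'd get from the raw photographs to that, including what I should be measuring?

First measure whether orientations cluster in visual space. The grid only stands in for cortex if it's smoothly retinotopic. Topographic ICA's is only locally so, and its domains will probably vanish in visual space, which is a defensible result. Your 196 units are too few, so scale up.

1. In week 1, take log luminance, sample about 200,000 32×32 patches, subtract patch means, and whiten with PCA to 576 dimensions.
2. In weeks 2 and 3, train a 24×24 toroidal sheet with 3×3 pooling, then try 5×5. Fix the settings and run ten seeds. Standard ICA allows one unit per retained dimension, so larger sheets need larger patches or an overcomplete variant.
3. In week 4, fit Gabors, dropping units with mean absolute error above 12.5% of the filter's range. Plot their centers, colored by orientation and unsmoothed, beside the grid map.
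4. In week 5, split orientations into 4, 5, then 6 equal ranges. Histogram each class's centers into B equal bins, about one per unit, and compute D = Σ p log(pB) from the nonzero bin fractions p. Compare with 10,000 equally sized uniform random sets, and with orientations shuffled among centers. Typical or low D means no detectable domains, provided the test detects synthetic ones.
5. In week 6, only if domains survive, analyze model and monkey maps identically, masking vessels and matching filtering relative to column spacing. Measure Fourier spacing, pinwheels per squared spacing by winding number (about 3.14 in animals), and nearest neighbor pinwheel distances. Without a spectral ring, compare how orientation similarity falls with distance. Include spectrum-matched noise, since narrowly filtered noise also gives a density near π. That tests your code, and means density alone won't convince your committee.
6. Keep weeks 7 and 8 for controls and writing. Show intervals across seeds beside each monkey separately, since two animals can't establish equivalence.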